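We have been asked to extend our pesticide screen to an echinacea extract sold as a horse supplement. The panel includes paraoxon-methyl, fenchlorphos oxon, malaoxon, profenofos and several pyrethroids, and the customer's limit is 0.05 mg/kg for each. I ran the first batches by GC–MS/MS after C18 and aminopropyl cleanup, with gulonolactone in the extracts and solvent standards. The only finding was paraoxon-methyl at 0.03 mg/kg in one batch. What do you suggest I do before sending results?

The customary approach is to trust the protectant to equalize responses and assume that any leftover matrix effect pushes oxons upward. That can pass a failing batch. In herbal extracts, paraoxon-methyl and fenchlorphos oxon can show only about half their real concentration with gulonolactone in both sample and standard, while retention times, ion ratios and precision look normal. The combination of protectant and matrix may itself cause the loss, even as it improves profenofos or cyhalothrin. This explanation is unproven and echinacea may behave differently, so I would proceed as follows.

First, confirm that your cleanup works in echinacea. Aminopropyl eluted with ethyl acetate is a sensible start after C18. PSA can lose much of those two oxons and profenofos, and bare silica can trap polar metabolites.

Second, take a clean batch and spike portions before extraction (C) and after cleanup (B), alongside equivalent solvent standards (A). Use 0.025, 0.05 and 0.10 mg/kg in triplicate. Above all, run the whole set both with and without gulonolactone.

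Third, subtract unspiked responses and calculate the matrix effect, B/A − 1, the preparation recovery, C/B, and the apparent recovery, R = C/A. Poor B/A directs you to the calibration or protectant, whereas poor C/B directs you to the preparation.

Fourth, accept each analyte only at R of 70–120% and RSD of 20% or less under your final conditions. Any protectant change means revalidating the entire panel.

Fifth, move failing analytes to a protectant-free injection, matrix-matched calibration or standard addition, and prove the fix with an independent spike at 0.05 mg/kg.

Meanwhile, list those analytes as not quantifiable and hold the positive batch. Dividing its reading by your R gives an estimate only. Until you have R, provisional doubling suggests 0.06 mg/kg, a possible exceedance. Do not double other oxons such as malaoxon, or results already compensated by matrix matching, standard addition or a labelled analogue.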